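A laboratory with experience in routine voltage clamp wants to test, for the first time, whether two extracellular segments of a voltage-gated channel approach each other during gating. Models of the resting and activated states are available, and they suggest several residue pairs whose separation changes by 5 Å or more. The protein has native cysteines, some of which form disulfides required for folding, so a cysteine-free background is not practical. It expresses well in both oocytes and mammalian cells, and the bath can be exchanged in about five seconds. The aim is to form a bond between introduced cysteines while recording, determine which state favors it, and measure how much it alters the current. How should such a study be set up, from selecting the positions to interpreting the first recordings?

I would use two-electrode voltage clamp in oocytes, keep the native cysteines, and screen four to six pairs. Choose exposed, poorly conserved positions away from native disulfides, with beta carbons about 4 to 6 Å apart in one state and over 10 Å in the other. Include pairs predicted to favor each state, and make every single mutant. In a multimer, check distances between subunits too.

First establish that wild type tolerates the reagents. Try fresh 1 to 2 mM DTT for two to five minutes and 0.03 to 0.1% hydrogen peroxide for one to two minutes, using agar bridges. If peroxide does nothing to the pairs, try 2 µM copper sulfate with 100 µM phenanthroline. Reduce the DTT exposure if it alters wild type.

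Aim for currents of 1 to 5 µA. Bonds often form during expression, so record an activation curve before and after an initial DTT treatment. Wash, obtain a stable baseline, oxidize, wash again and finish with DTT, repeating the curve at each stage. Start with five or six cells per construct from two batches, plus vehicle controls for rundown.

For responsive pairs, compare oxidation at a resting voltage with oxidation during depolarization. Given your exchange time, use exposures of 20 to 30 seconds, each followed by washout and a test pulse, and dilute the oxidant until the reaction takes several rounds. Fit current against cumulative exposure to obtain each rate. If long depolarizations inactivate the channel, compare trains of short pulses at different duty cycles instead.

A convincing result persists after washout, reverses with DTT and is absent from wild type and both singles, which test for pairing with native cysteines. Peroxide can also inhibit by oxidizing an unpaired cysteine beyond what DTT reverses, inflating the apparent effect. If a single mutant shows this, divide the double mutant's after/before current ratio by that expected without linking, roughly the product of the singles' ratios divided by wild type's. Also try 1 µM copper sulfate alone for about 40 seconds on fresh cells. It may link the pair more cleanly, but this depends on the channel and site, so test all four constructs and use whichever reagent disturbs the controls least.

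A severalfold faster rate identifies the favored state, while the plateau change in current or midpoint, corrected for the controls, gives the effect size. Disulfides can trap rare encounters, so a bond shows only that the residues can approach. A negative result is inconclusive, so try neighboring positions or bridging with 1 to 100 µM cadmium.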